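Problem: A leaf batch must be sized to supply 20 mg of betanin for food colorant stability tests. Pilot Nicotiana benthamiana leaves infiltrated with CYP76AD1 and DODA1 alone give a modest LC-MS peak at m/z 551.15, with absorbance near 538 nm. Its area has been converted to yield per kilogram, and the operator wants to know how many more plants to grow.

Identify the peak against both betanin and gomphrenin I standards before scaling up. Resolve the two on C18, match retention times, and confirm with separate spikes. Without an added glucosyltransferase, these leaves are likely to accumulate chiefly gomphrenin I, probably through host glucosylation of betanidin at position 6 rather than 5. Mass and absorbance cannot distinguish it from betanin, so more plants could simply deliver more of the wrong compound. This expectation has limited support, which makes your own check decisive. If it holds, add a 5-O-glucosyltransferase and size the batch from a fresh pilot.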